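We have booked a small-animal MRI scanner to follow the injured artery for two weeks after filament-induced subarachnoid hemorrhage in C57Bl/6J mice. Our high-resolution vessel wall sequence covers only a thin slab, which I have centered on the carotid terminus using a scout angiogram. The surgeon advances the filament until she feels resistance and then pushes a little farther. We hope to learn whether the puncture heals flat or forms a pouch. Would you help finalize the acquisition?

Extend the slab down to the carotid canal, even if that requires a second acquisition. In C57Bl/6 mice, the filament usually appears to leave the internal carotid just inside the skull, probably because it fails to follow a sharp bend there. A slab at the terminus could miss most punctures and make the artery look healed. Resistance may come from that bend, so it does not establish arrival at the bifurcation.

1. Check the site first, because the evidence is limited and strain or filament size probably matters. In freshly euthanized pilots, advance your usual filament about 2 mm beyond resistance and leave it there. Remove the calvarium, ease the brain back, and record the exit.
2. Scan from the canal through the bifurcation, including the beginnings of the middle and anterior cerebral arteries, since sites vary between mice.
3. Read from the proximal end, requiring visible vessel on both sides of any lesion.
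4. At necropsy, cut flush with the canal and section the whole segment to verify your findings.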